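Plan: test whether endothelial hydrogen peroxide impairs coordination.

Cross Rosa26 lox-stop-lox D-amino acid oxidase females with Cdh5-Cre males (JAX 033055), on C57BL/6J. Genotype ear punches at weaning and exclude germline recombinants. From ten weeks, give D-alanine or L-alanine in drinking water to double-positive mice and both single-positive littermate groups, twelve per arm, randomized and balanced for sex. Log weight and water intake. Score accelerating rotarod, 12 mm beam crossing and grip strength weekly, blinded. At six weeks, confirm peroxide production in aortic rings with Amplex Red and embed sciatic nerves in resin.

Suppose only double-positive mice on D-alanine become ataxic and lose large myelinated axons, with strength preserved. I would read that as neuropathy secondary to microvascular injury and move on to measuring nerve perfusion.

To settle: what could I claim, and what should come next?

Ataxia confined to double-positive mice on D-alanine would tie the injury to oxidase activity in cells that have expressed Cre. D-alanine toxicity, native oxidase activity and Cre toxicity are poor explanations because the control arms share those exposures. Intake and weight records address dehydration. The enzyme also makes one ammonia and one pyruvate per peroxide, but their normal pools are roughly tens of micromolar or more, against nanomolar intracellular peroxide, so peroxide is the likeliest agent.

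Its source is less certain. With a diffusion coefficient of roughly 1,000 square micrometers per second and an intracellular lifetime of roughly 1 to 100 ms, peroxide travels only about 1 to 15 µm. Blood and surrounding cells should therefore consume much of the endothelial output, whereas enzyme inside a neuron would deliver its dose directly for six weeks. Dorsal root ganglia also have permeable capillaries, giving their neurons ready access to circulating D-alanine.

That matters because ataxia with large axon loss and preserved strength points to proprioceptive sensory neurons. Ischemic nerve injury would more typically be patchy and involve motor fibers too, although vascular injury within the ganglia remains possible. A transgenic Cdh5 promoter need not be perfectly endothelial, and even brief developmental Cre activity in sensory precursors would switch on the Rosa26 allele permanently. Ear genotyping excludes germline recombination but cannot detect this, while aortic rings show only that vessels are one source. Every planned control would look the same under either explanation. Reduced perfusion would not separate them, since it could accompany or follow independent neuronal damage.

The supportable claim is that oxidase activation in Cre-recombined cells causes a predominantly sensory neuropathy. Attributing it to microvessels carries a substantial risk of error, although neuronal expression is unproven. Before measuring perfusion, localize the transgenic oxidase in dorsal root ganglion and nerve sections from double-positive mice, using neuronal, glial and endothelial markers. Perfusion becomes the sensible next step if expression there proves confined to endothelium.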